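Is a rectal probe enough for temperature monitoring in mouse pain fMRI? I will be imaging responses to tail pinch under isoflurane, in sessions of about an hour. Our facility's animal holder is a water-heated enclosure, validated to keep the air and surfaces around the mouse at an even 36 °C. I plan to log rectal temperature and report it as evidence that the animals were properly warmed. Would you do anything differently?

Yes, the rectal probe is enough in that holder.

It becomes misleading when an anesthetized mouse is kept warm by a hot cradle floor. In conventional water-heated MRI cradles, the contact under the belly can be 45 °C or more above the pipes, with the back at about 35 °C and a perfectly ordinary rectal value. That is why a cradle needing water above about 38 °C should be checked with calibrated probes directly over its pipes.

Your enclosure has already been shown to warm evenly at 36 °C. There is no hot surface for the belly to lie on, and little gradient remains between core, skin and air. Under those conditions, rectal temperature is a good guide to trunk skin temperature too, so you have no reason to add a survey of belly sites or change the equipment.

Let the temperature settle before the first pinch, log it throughout, and give the enclosure temperature alongside it in your methods. Go ahead with the monitoring you planned.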